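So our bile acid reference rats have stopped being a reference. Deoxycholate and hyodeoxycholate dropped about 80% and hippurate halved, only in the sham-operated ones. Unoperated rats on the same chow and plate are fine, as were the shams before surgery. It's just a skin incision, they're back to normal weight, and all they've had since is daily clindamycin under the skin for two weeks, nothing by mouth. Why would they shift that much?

It's almost certainly the clindamycin. Even when injected, it reaches the gut through bile and is very active against anaerobes. Those bacteria make deoxycholate and hyodeoxycholate and supply much of the benzoate that becomes hippurate, so all three fall together. A healed skin incision is unlikely to do that, and your unoperated rats argue against chow or assay trouble.

The quickest check is in your existing data. Primary bile acids should be preserved or increased relative to their secondary products. Look at taurocholate and the tauromuricholates, since free cholate varies enormously even among normal rats. A rise in these conjugates points to gut exposure, though they can stay flat while an injected antibiotic lowers the secondary bile acids. Fecal bile acids or 16S sequencing would support this, and giving unoperated rats clindamycin or saline would settle it.

Ask your vet whether the antibiotic can be stopped, and omitted next time, since clean aseptic surgery rarely needs it. If cover is required, a single perioperative dose should disturb things less. Recovery can take weeks or longer and may be incomplete, so sample every week or two against presurgery values. Bedding from untreated rats may help once dosing ends.

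Meanwhile, use the presurgery samples or unoperated rats as your normal reference. If your operated group received the same course, these shams are still their proper control, but both have altered microbiota. If they didn't, the comparison is confounded and you need new shams with matched treatment.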